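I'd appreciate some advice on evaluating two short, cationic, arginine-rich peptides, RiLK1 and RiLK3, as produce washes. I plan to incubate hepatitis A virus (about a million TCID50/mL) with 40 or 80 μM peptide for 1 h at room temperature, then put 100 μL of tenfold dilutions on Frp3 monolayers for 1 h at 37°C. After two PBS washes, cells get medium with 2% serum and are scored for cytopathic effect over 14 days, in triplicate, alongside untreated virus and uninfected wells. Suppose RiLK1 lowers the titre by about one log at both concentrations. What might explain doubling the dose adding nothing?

If the plateau were misleading despite good controls, one unseen step would be peptide reaching the cells, since neither control contains it. Cationic peptides can damage membranes, and toxicity scored as cytopathic effect could put a floor under the titre. However, a stock reduced to 100,000 TCID50/mL reaches its endpoint near the ten-thousandfold dilution. Those wells receive only 4 to 8 nM peptide for an hour before washing, roughly a thousandfold below typically toxic concentrations. Damage in the first dilution would not move that endpoint, so carryover is a poor explanation.

Further back, the peptide could clump virions, making several register as one infectious unit. Untreated virus would not reveal this. Explaining the whole drop would require clumps of roughly ten infectious units that survive extensive dilution and mixing. That is possible, but nothing here specifically favours it over direct loss of infectivity.

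The remaining concern is resolution. Tenfold titrations in triplicate resolve differences of only roughly half a log. If log reduction were proportional to dose, 80 μM would give two logs, which should be visible. An improvement from 90% to 95%, only 0.3 log, could easily be missed.

The likeliest reading is therefore a real effect that is already near its ceiling at 40 μM. That concentration supplies over ten billion peptide molecules per infectious unit, so virus cannot be exhausting the peptide, and accessible binding sites may well be saturated. The surviving tenth could retain infectivity despite bound peptide, or be sheltered in existing aggregates or the host membranes that cloak some cultured hepatitis A particles. Testing downwards from 40 μM would locate the start of the plateau, and comparing a chloroform-extracted, dispersed stock would test for sheltering. As it stands, the result supports about 90% reduction in suspension, with no detectable benefit from 80 μM.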